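A chemist tagging ketones in river organic matter would naturally assume that surplus reagent is, at worst, wasted. In fact, tagging is best at a middle dose, and a large excess gives nearly as little as a shortage, for reasons unknown. A faint signal can therefore mean too much reagent.

Fly geneticists face something similar when they use heat to switch on a gene that starts DNA copying in salivary glands. The customary 37 °C gives a later, more ragged start than 35 °C, probably because cells recover unevenly from the hotter pulse.

In both cases, a poor response to a forceful treatment is easily mistaken for the most that the system can give.

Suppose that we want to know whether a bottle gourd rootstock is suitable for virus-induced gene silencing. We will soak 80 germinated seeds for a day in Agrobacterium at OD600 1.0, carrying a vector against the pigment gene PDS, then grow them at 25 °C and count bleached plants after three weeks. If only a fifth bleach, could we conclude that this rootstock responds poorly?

We could not. The bacteria correspond to the chemist's reagent and the geneticist's heat, and only one strong setting is being tried. The resemblance implies no common mechanism, but soaked bottle gourd is known to show the same downturn, perhaps through stress or plant defences. On limited evidence, about a quarter of seedlings are silenced at 1.0, and about nine in ten at 0.4. A good rootstock could be discarded for behaving normally.

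A density borrowed from leaf infiltration can be far too high for seeds that sit in it all day. Before judging the cultivar, compare OD600 0.2, 0.4, 0.6, 0.8 and 1.0 in replicate one-day soaks, without vacuum or additives. Include empty-vector controls at each density, since heavy inoculation can itself mimic bleaching. Then rate the rootstock at whichever density gives the most usable silenced seedlings per seed treated.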